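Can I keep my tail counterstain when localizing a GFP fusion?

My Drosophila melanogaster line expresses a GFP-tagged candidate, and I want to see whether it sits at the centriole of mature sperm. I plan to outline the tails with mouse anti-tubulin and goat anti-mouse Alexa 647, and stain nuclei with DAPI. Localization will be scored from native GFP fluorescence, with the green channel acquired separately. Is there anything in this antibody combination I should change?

You can keep it as it is. The choice of secondary becomes a problem when antibody fluorescence is the evidence for a protein at the mature sperm centriole. Most goat and donkey IgG conjugates label the nuclear base in these cells without a primary, so that kind of experiment calls for chicken IgY or alpaca VHH, with background judged on mature sperm.

Your evidence is the GFP's own fluorescence, collected in its own channel. The goat antibody only outlines tails in far-red. If it also binds at the nuclear base, it adds a far-red dot and leaves your green reading unchanged. Just don't interpret that dot as tubulin or use it as a centriole marker.

Take the ordinary precautions for a fusion protein. Stain sperm from flies without the transgene in the same way and image them at the same settings to see the green background. Find the nuclear base from the DAPI signal and the attached tail, and score GFP there. Go ahead with the Alexa 647 secondary you already have.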